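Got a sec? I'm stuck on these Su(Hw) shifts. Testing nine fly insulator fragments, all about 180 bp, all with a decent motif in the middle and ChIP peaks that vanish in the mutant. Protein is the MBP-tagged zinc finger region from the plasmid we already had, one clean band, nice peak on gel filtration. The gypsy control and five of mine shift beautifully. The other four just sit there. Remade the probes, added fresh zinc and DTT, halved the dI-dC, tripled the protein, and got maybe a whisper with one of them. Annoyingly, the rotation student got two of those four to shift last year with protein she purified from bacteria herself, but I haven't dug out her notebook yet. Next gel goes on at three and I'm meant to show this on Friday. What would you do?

Dig out her notebook and your plasmid map before three, because my bet is that her construct was full length or had fingers yours lacks. Isolated fly CTCF fingers can miss sites the whole protein binds, perhaps because outside residues help binding or folding, and Su(Hw) might behave similarly. Its sites also rely on different subsets of its twelve fingers, so a trimmed or mutated array can shift gypsy beautifully and miss other real sites. Compare the residue boundaries and send your plasmid for sequencing today.

If any of her protein survives, run it beside yours at equal molarity on gypsy, one good fragment and her two, each with a no-protein lane. Otherwise, test your protein in her conditions and yours. Include a lane without dI-dC, and keep EDTA out of the gel and buffers.

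If her construct is longer or only her protein works, transform her plasmid tonight, since a fresh prep takes about three days. If the constructs match, conditions are the next suspect, so copy her salt, competitor and gel, and check that her probes had the same ends. After that, try cleaving off MBP, which could obstruct an end finger. Before calling any fragment negative, titrate full-length protein, which I'd try making in E. coli. Any that still fail may need a partner, which you can test with nuclear extract and a supershift.

For Friday, align all nine on the core motif and see whether the flanks separate the two groups. Show five as binding directly and four as inconclusive with the fingers alone, which doesn't contradict your ChIP.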